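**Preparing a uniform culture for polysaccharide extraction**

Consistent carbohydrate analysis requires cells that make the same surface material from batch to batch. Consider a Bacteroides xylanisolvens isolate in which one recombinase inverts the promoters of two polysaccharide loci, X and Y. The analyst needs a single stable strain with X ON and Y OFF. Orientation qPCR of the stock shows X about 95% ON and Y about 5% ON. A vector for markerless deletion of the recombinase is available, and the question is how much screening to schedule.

Delete the recombinase and type a handful of clones from separate integrants. Deletants tend to carry the culture's prevailing orientations. This becomes an obstacle when a rare combination is needed, in which case one restores the enzyme temporarily on a replicating plasmid and cures it to fix new states. Here the required combination is the prevailing one, so direct deletion is sufficient.

At most 5% of cells have X in the wrong orientation, and at most 5% have Y wrong. About 90% or more are therefore suitable, whether or not the switches are independent. The number of independent clones needed for 95% confidence is n = ln(0.05)/ln(1 − p), which rounds up to two at p = 0.9. Typing six should provide several spare isolates.

Restreak the chosen clones, confirm loss of the gene by PCR, and repeat the orientation assay after passage to exclude flipping by another enzyme. Before scaling up the extraction, sequence both switches and measure transcripts from X and Y.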